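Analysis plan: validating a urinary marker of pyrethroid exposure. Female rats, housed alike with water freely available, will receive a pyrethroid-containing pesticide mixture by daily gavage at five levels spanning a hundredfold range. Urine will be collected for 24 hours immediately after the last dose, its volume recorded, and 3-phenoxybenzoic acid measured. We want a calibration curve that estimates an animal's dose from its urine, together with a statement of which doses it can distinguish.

The calibration will start from concentration in ng/mL. Multiplying by volume is customary, but in uniformly housed rats given oral pesticide mixtures it adds only a few hundredths to R² for most polar metabolites, and some metabolites are reported to fit worse. Automatic conversion could therefore weaken our curve for little return.

We will first plot volume against dose, expressing volume and amount per kilogram if body weights differ. If volume shifts, we will report curves for both concentration and amount, because conversion then changes the signal.

Otherwise, we will subtract dose-group means from log concentration and log volume and regress the former on the latter. A slope clearly below −0.5 means that conversion reduces log-scale scatter, and we will then try amount first. A confidence interval spanning −0.5 will make amount a sensitivity analysis.

Rank correlation and overlap between neighbouring groups will accompany the linear fit to show which doses the marker can distinguish. Unless our data clearly favour amount, the final curve will estimate dose from ng/mL.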